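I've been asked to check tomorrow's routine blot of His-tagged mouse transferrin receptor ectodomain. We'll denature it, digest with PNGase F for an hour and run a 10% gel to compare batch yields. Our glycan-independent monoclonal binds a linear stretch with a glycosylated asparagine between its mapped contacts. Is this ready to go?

We'd be modifying the spot our only detector inspects. When a signature disappears, whatever carried it is easily declared gone. Some peptide fibrils lack the standard X-ray peak for β-sheets, possibly through unusual packing, although the sheets are there.

My signature is the epitope, and I could end up rejecting good batches as empty. PNGase F can blank a blot when the epitope crosses a glycosylation site, possibly because the asparagine becomes aspartate. Neither glycan independence nor the contact map protects me, though I don't know that this clone fails.

I'll first run one batch untreated, with EndoH and with PNGase F, then stain for protein and probe duplicate blots with the monoclonal and anti-His. EndoH may spare the signal. If only the monoclonal loses the PNGase F band, I'll compare yields by the tag.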